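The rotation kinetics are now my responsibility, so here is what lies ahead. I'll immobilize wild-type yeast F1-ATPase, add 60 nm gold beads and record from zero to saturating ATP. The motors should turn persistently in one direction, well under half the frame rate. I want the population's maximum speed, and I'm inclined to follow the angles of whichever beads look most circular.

On reflection, appearance is the wrong filter. In this very assay it leads, with angle timing, to a Vmax some 20% lower than spectral selection and measurement, and the saturation curve looks fine either way. I can't simply time the blobs too, because center crossings erase turns.

I need every track except pairs and those jumping between beads. From the two-sided power spectrum of x + iy, I'll get forward and reverse power, F and R. My score is sum(F − R)/sum(F + R), taken from the lesser of 10 Hz and 5% of typical speed up to half the frame rate. Pausing beads contribute their longest spell above a third of their maximum speed. A Gaussian fitted to F − R gives speed at its center.

I'll begin by demanding 0.15 overall, 0.2 while spinning and 80% of the area within the Gaussian, then review the score limits against no-ATP and reverse detections. Absolute accuracy remains an open question, but the extra beads improve precision. I'll fit Vmax to the spectral speeds.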